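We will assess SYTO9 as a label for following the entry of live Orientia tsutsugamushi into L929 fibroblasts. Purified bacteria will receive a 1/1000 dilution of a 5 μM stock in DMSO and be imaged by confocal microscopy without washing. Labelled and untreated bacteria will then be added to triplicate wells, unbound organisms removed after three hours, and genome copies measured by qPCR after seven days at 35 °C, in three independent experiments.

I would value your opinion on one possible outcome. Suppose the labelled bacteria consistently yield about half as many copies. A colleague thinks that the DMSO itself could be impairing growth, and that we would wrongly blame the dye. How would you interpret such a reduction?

Let's put the concentrations on the board first. A thousandfold dilution gives us 5 nM SYTO9 and 0.1% DMSO, and both fall further when we add the bacteria to the wells. For our colleague's explanation to work, that much solvent would have to halve the yield. Bacteria and cultured fibroblasts generally tolerate 0.1% well, with trouble usually starting nearer the percent range. The untreated control does not formally exclude DMSO, but it is an unlikely cause.

Now we follow the dye. Five nanomolar sounds small, but SYTO9 enters cells and concentrates on nucleic acids, so it travels with the bacteria and has a plausible way to disturb them. Could it simply interfere with our qPCR? We would need a shift of about one cycle, and after medium removal and DNA preparation, any carryover should be far too small.

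We should also consider handling, because Orientia loses infectivity outside cells. A long extra wait for the labelled sample could matter, so we keep both tubes together while imaging an aliquot. With that ordinary parallel handling, the loss is shared and the inoculum receives no laser exposure.

We would therefore read a consistent halving as a modest adverse effect of SYTO9 labelling. A matched DMSO control is an easy way to answer our colleague, and we would expect it to resemble the untreated wells. The deficit amounts to one doubling over seven days, and this endpoint cannot tell us whether fewer bacteria entered or whether they grew less well afterwards. Since entry is our intended use, we would compare internalised bacteria at three hours before treating the label as harmless for that purpose.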